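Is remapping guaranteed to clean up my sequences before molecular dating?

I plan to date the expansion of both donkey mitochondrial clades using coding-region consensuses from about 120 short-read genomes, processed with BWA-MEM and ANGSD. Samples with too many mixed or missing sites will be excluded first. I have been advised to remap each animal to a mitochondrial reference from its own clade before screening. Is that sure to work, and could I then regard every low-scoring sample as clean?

You can rely on it to greatly reduce the mixed calls caused by a mismatched reference, and you need no pilot for your data and pipeline. It does not certify a sample as clean, because remapping could also push contaminant reads below the calling threshold.

In the donkey coding region, the same reads give far more mixed sites against the other clade's reference than against their own. This runs both ways, and high depth and strict mapping quality do not prevent it. Screening on one reference would therefore penalize good samples from one clade and distort the set you use for dating. Matched references largely remove that gap and also leave fewer missing positions.

Work in this order:

1. Align all samples to NC_001788, which represents Clade B. Remove duplicates and reads that failed quality checks. Keep only properly paired primary alignments with mapping quality above 30.
2. Generate preliminary consensuses with minimum base quality 20 and minimum depth 5.
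3. Build a coding-region tree and assign each animal to a clade. Do not reject anyone for mixed sites yet.
4. Realign the Clade A animals to MK982180 with identical settings, and rebuild their consensuses. Doing this before any screening matters most.
5. For each sample, count missing positions and sites with a minor-base frequency of at least 0.15.
6. Draw boxplots of both counts, setting separate limits for the clades where their distributions differ.

Expect the Clade A mixed counts to drop sharply, although individual animals can remain high. Exclude those above the upper whisker for either mixed or missing sites, and run the dating analysis on the remaining clade-matched consensuses.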